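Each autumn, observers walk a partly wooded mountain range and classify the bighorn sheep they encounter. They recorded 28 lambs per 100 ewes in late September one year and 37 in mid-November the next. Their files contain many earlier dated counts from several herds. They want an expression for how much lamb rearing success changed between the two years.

Counts arise from survival followed by detection. If a fraction p of ewes have one lamb, and pairs are q times as detectable as other ewes, expect R = 100pq/(pq + 1 − p).

Deaths lower p, but mothers rejoining visible bands would raise q, so R can climb. Later counts therefore need not be conservative.

That behaviour is hypothetical, so estimate the net daily slope b by regressing archived ratios on day and year, with random herd intercepts. Then change = R₂ − R₁ − b × (day₂ − day₁). Evaluate this at both confidence limits of b, including sampling error.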